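Dear colleague,

A fly geneticist would naturally assume that a driver catalogued as salivary-specific removes only salivary glands when it switches on a death gene. Yet whole broods can die, probably from expression in vital tissues. With a narrower driver, glandless larvae can survive.

Sleep researchers can be similarly misled. Stimulating a fly "brain" driver can produce extra sleep and then an apparent rebound, which probably comes from labeled nerve cord cells. In both cases, unlisted cells probably supply part of the result. Now consider your plan.

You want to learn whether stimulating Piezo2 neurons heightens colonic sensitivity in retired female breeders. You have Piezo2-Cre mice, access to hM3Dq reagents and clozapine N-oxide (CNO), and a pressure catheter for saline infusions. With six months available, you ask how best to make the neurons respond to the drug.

Your driver has unlisted cells too. A cross to a Cre-dependent hM3Dq line would put the receptor in all of them, and doses that males tolerate leave such females gasping or dead, probably through lung afferents. Neither lowering CNO nor injecting it intrathecally has given a usable window.

So narrow the expression first. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, and inject the colonic wall of mice carrying Cre alone. Two months later, try 2 mg/kg intraperitoneally, watching them closely. Prepare males as positive controls, since your females may remain unsensitized despite good labeling.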